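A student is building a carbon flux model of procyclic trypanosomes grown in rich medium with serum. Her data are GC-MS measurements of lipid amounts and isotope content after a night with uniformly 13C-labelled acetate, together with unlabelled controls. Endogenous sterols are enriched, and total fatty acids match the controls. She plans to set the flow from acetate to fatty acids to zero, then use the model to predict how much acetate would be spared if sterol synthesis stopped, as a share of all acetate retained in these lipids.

Obtain a radiolabel measurement of fatty acid incorporation before fixing that flow, because it could change the predicted share from everything to about half.

**Question 1. Why do her data not justify a zero?**

Excess enrichment is incorporated tracer carbon divided by total pool carbon. These cells hold five to ten times more fatty acid than sterol, and scavenging can supply that bulk without any extra acetate. The same input can thus be obvious in sterols and lost in the natural 13C background of fatty acids. She should calculate the expected excess from independent estimates of incorporation and pool size. If it is near the scatter of her controls, she needs 14C, whose natural background is negligible.

**Question 2. How does she get the model's inputs?**

She incubates about 10^8 cells for 16 hours in 5 ml of medium containing 4 mM acetate and 10 µCi of [1-14C]acetate, with glucose, threonine and leucine unchanged. She extracts the lipids, heats them in methanol and sulfuric acid (40:1) at 80°C for an hour, and separates methyl esters from sterols by thin-layer chromatography. After counting each band, she calculates:

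Rate = band dpm ÷ (medium dpm per nmol of total acetate × hours × cell number).

The sterol share is the sterol rate divided by the sum of both rates.

**Question 3. What checks and limits belong with the prediction?**

In parallel 13C cultures, each sterol should be plotted separately, with imported cholesterol unlabelled and endogenous species enriched. The flat fatty acid signal supplies only an upper bound: the smallest detectable excess fraction times pool carbon, divided by two carbons per acetate, time and cell number. A radiolabel rate well above that bound would mean dilution is not the whole explanation. Her rates describe retained label, omitting other precursors and carbon lost along the pathway. The split can also shift when metabolism changes, so the prediction needs its own test.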